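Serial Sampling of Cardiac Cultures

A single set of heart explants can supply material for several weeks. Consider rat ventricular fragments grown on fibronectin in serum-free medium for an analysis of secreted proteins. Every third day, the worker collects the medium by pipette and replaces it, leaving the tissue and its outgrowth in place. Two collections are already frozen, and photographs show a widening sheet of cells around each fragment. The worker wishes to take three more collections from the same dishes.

Ordinary refeeding is appropriate here. Repeated collection becomes a hazard when cells are lifted enzymatically from a serum-free culture. A few minutes of TrypLE can leave the plastic poorly adhesive, probably by removing its coating, so that new outgrowth cannot spread. Fibronectin is then reapplied at 10 µg/mL after each harvest. In this example, however, only medium is withdrawn, and no dissociation enzyme touches the surface. The worker should keep pipetting gently, adding warm medium and photographing the outgrowth, since changing cell numbers affect how much protein is secreted.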